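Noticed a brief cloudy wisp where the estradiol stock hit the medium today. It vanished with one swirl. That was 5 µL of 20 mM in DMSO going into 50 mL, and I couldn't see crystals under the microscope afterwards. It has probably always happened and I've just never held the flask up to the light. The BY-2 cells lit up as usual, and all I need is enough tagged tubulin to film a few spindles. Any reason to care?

No, carry on. Estradiol briefly comes out of solution where the concentrated DMSO stock meets water, then redissolves as it disperses. Your final concentration is 2 µM, which is low enough to stay dissolved, and 0.01% DMSO won't bother BY-2 cells. With no crystals and the usual fluorescence, you have what you need.

Just swirl as you add the stock, and go film your spindles.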